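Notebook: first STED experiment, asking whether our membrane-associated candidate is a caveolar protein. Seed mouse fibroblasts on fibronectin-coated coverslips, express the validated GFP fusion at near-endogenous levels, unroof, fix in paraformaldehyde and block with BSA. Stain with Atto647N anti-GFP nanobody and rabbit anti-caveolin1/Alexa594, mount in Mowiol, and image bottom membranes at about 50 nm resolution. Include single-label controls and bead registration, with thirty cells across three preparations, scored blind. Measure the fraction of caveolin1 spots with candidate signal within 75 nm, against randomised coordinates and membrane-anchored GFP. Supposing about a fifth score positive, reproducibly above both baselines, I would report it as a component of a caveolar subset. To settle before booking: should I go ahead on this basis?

A reproducible excess over both baselines would need explaining, so consider what could produce it. Bleed-through and channel offset are covered by your single-label controls and beads. Near-endogenous expression limits overexpression artefacts. Atto647N can stick to membranes, but that background should also appear in the membrane-anchored GFP sample stained with the same nanobody.

The harder issue is whether those baselines represent a protein that lives beside caveolae without belonging to them. Randomised coordinates and a freely diffusing membrane anchor spread fairly evenly, whereas caveolae gather in particular regions, often along actin fibres. A candidate on cortical actin or neighbouring clathrin structures could share those regions and beat both baselines in every preparation. Unroofing may strengthen this pattern by preferentially retaining well-anchored material.

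Your distance threshold cannot separate these possibilities. A caveola has a radius of roughly 30 to 50 nm, so a 75 nm search extends beyond it, and antibody size and 50 nm resolution blur the boundary further. As a rough estimate, a local density of twelve candidate spots per square micrometre would make a fifth of caveolin spots positive by chance. Some caveolin1 spots are also non-caveolar assemblies, which could account for a positive minority. Adding cavin1 would help identify true caveolae, but would not show whether the candidate sits on them or next to them.

I would book the session with one addition: correlate STED with platinum replica electron microscopy on some of the unroofed membranes, using gridded coverslips kept in buffer instead of Mowiol. That would show whether the candidate lies on recognisable caveolae or on adjacent structures. I am fairly confident that STED alone leaves a substantial risk of mistaking a neighbour for a component, so until then, report only enrichment near a fraction of caveolin1 spots.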